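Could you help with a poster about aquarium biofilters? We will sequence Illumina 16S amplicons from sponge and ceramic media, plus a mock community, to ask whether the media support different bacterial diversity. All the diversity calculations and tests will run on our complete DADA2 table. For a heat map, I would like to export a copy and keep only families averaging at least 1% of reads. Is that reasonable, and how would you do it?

The detail that matters is that your 1% rule touches only an exported copy for a picture. Your comparison of the media still uses the complete table.

I would object if you were raising a cutoff to make the mock's richness come out right and then measuring diversity on what remained. That temptation arises with QIIME 1 uclust and ChimeraSlayer, which can leave Illumina 16S mocks several-fold too rich, and giving in can eliminate genuine members. Choosing heat map rows carries no such cost.

Add up the reads by family, and convert them to percentages of each sample's full total. Average those percentages across all samples, and keep the families at or above 1%. Leave the retained values as they are, without rescaling them to 100%. Group the columns by medium, order the rows by mean abundance, and use one colour scale throughout. Add a line explaining which families are shown and which table the tests used.

Go ahead with 1% for the poster.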